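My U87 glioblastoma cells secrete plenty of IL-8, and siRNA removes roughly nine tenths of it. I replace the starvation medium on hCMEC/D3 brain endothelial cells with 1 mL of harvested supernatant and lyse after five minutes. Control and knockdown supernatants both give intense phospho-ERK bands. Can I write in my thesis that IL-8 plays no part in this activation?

**Best answer:** What stands out is that your supernatant goes on undiluted. Glioblastoma medium can be so potent that a tenth of its IL-8, alongside VEGF and Gro-α, probably still saturates ERK signalling. You cannot exclude IL-8 yet.

Start near 1:20, mixing 50 µL supernatant with 950 µL serum-free medium. Bracket that with control supernatant from neat to 1:100 or beyond, and settle on a dilution where the band has begun weakening but remains clear. Repeat your comparison with both supernatants at that dilution, and present the diluted and neat findings together.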